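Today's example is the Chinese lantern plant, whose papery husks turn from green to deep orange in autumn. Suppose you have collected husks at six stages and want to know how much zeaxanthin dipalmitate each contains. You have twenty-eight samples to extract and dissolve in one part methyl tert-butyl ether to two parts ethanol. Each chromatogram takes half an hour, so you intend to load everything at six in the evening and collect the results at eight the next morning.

Keep those vials at 20 °C, and put 0.1–0.2% butylated hydroxytoluene in your extraction solvent to deal with oxidation. Look at the tray setting yourself, because the last user may have left it cold.

I know you were taught to chill carotenoids. But this one is extremely greasy, and the ether that dissolves it on your bench may not hold it at 10 °C. By midnight, a rich extract could be showing only half its pigment. Your ripest husks would look poorer than they are, and neither dark glass nor extra antioxidant would help.

We think the ester slowly crystallizes, though that has not been shown directly, and the speed will depend on your sample. So spend one night injecting your deepest orange extract every hour. Draw a regression line through area against time, divide its slope by its intercept, and multiply by one hundred. That is your drift in percent per hour, and you want it close to zero.

And if someone has already chilled your vials? Bring one to room temperature, mix it, and inject again. If the peak comes back, the pigment had most likely just left solution.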